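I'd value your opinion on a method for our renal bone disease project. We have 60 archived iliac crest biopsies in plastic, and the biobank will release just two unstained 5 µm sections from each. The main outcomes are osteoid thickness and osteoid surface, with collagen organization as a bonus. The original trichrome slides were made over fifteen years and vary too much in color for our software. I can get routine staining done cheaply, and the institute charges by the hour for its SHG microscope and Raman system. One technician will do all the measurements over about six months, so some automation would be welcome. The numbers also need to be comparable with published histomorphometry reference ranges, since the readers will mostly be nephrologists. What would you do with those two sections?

I would stain one section from each biopsy with fresh Goldner's trichrome for the main outcomes and keep the second unstained, for SHG and as a backup. Goldner is cheap, familiar to nephrologists and used in many reference studies, and consistent staining should remove most of your color problem.

Optimize deplasticizing and staining on spare bone in the same resin, then try a few of the oldest and newest biopsies. Stain the rest in as few runs as possible, with the same reagent lots and a control section in each. Ask for coated slides, since lifting is a real risk. If the pilot separates osteoid from mineral poorly, switch to von Kossa with a van Gieson counterstain, which segments more easily but shows less cell detail.

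Scan at 20x with fixed settings and train a pixel classifier in QuPath or ilastik on mineralized bone, osteoid and marrow. Have the technician correct every overlay blind to clinical data, validate against manual tracing in 10 to 15 biopsies, and repeat ten later to check for drift.

Measure cancellous bone, using ASBMR nomenclature. Choose your reference series first and match its stain, magnification and minimum seam width as closely as possible, because osteoid surface depends on the thinnest seam you count. Check whether it converts width to thickness by multiplying by π/4. Without tetracycline labels, be cautious about diagnosing a mineralization defect, since high turnover also increases osteoid.

Once the main measurements are secure, use SHG on perhaps 15 to 20 reserve sections spanning the disease range, with circular polarization to reduce orientation bias. I wouldn't use it for the osteoid numbers, because mineralized collagen also gives signal and the reference ranges rest on stains. Deep osteoid can outshine adjacent lamellar bone despite having fewer fibrils, so avoid saturating the seams and don't read brightness as fibril content. This may not hold in renal bone disease, so check which regions are mineralized by staining the same section with von Kossa afterward. If money is tight, picrosirius red under polarized light will distinguish woven from lamellar bone, though it uses up the spare. Skip Raman unless mineral composition becomes an aim.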